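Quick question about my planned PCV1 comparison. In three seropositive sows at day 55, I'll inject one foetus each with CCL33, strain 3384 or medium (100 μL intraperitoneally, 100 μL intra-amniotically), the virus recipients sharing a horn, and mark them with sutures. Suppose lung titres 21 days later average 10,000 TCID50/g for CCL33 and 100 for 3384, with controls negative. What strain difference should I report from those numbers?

Let's put the numbers up first: 10,000 against 100 TCID50/g is 4 against 2 on the log10 scale.

Could virus have crossed between the foetuses sharing a horn? Each has its own amnion and placenta, the injections are small, and circovirus spread between foetuses is generally slow, so substantial transfer within 21 days is unlikely. Negative controls argue against general leakage, although they say less about neighbours if they lie in the other horn. We should also check the direction: if some CCL33 reached the 3384 foetus, it would narrow the gap rather than create it. Sequencing virus from those lungs would confirm its identity.

What about the sows' antibodies? The pig placenta doesn't normally pass immunoglobulin, and we are injecting the foetuses directly, so maternal immunity shouldn't suppress either strain. Each sow also carries both strains, which balances maternal effects.

Finally, 100 TCID50/g is near the usual detection limit for a tissue homogenate. Endpoint imprecision of roughly half a log could change the exact ratio, but wouldn't erase two logs. If any values fall below the limit, we should report the difference as a bound.

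So we report an approximately 100-fold, or 2 log10, higher infectious lung titre for CCL33 than for 3384 at 21 days after inoculation, with negative controls. We show the three within-sow differences and state the inoculum doses, which should be matched. This describes infectious virus recovered from foetal lung at that time, and doesn't by itself measure a difference in disease.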